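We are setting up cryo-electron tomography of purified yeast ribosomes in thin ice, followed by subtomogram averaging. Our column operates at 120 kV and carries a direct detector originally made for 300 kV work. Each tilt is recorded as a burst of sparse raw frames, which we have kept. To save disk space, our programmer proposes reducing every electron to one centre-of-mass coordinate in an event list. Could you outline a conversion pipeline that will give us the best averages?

Have the format keep the footprints of large events. Electrons strike the sensor in the same way in tomography as in single-particle imaging, and at 120 kV a sizeable minority leave a bright pixel near the impact plus a dim trail, probably from backscattering. The trail skews the centre of mass, and a lone coordinate cannot be repaired later.

First, correct for gain, threshold each frame and label the connected groups of pixels.

Second, find where "large" begins. Make an average from each event size, using equally many events and the same subtomograms and alignments, and see where the half-map Fourier shell correlation (FSC) drops steeply. Five pixels is a sensible first guess.

Third, store smaller events as sub-pixel centroids. For the others, store all N pixel addresses and render each with a value of 1/N. This softens their high-frequency noise, so extra weighting adds little.

If the format allows only one point per electron, save the brightest pixel of each large event and flag it. Render the flagged events as a separate image, and before adding it to the rest, multiply its Fourier transform by

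w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)].

Here NPS is the noise power spectrum and SNR = 2FSC/(1 − FSC), measured at equal counts.

Fourth, using every event and frozen alignments, plot the new SNR divided by the SNR from your programmer's scheme. It should climb above one toward high frequencies. Do this before deleting any frames, since the evidence comes from single-particle work on one detector model.

Finally, redo motion correction, tilt-series alignment and subtomogram refinement from the new images. The advantage lies mainly in fine detail, so expect little change if your averages stop far short of half Nyquist.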